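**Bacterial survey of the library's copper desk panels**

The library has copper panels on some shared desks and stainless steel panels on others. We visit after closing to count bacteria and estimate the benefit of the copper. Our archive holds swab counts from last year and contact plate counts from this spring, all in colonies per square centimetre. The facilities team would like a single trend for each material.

1. Keep the archived series separate. Contact plates can yield 100–1,000 times more colonies than swabs on copper while nearly matching them on steel, so merging could falsely suggest failing panels. Copper-damaged cells probably recover on gel but cannot withstand swabbing and vortexing.
2. Use both methods on adjacent, equal patches of each metal. Match time since use, medium and incubation so that only collection differs.
3. Plate the whole swab extract, because copper often gives blanks. Record these as below detection, making the resulting gaps lower bounds.
4. Compute G = mean log10(contact count) − mean log10(swab count) for each metal. Steel's G shows routine collection differences, and subtracting it from copper's G estimates the copper-specific effect.
5. Convert old copper counts only with a gap measured on those panels, never a steel factor or a lower bound. The evidence comes from laboratory strains, and spores, tolerant organisms or fresh deposits may narrow the gap.
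6. State the benefit as mean log10(steel count) − mean log10(copper count), naming the method, since it changes the answer.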